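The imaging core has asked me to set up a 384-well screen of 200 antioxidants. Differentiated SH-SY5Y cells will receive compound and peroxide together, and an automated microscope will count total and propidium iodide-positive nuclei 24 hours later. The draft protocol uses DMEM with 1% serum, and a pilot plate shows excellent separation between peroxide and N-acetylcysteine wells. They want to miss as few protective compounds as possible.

Normally I'd accept good control separation and launch, but that only proves we can detect N-acetylcysteine. It protects in DMEM and Neurobasal alike, whereas carnosic acid can look inert in the first and work well in the second. A microscope cannot count a rescue that never happens in the well.

So I'm rewriting the day before dosing. The dispenser will exchange the medium for phenol red-free Neurobasal-A, 0.4% antioxidant-free B27 and antibiotics, leaving out serum. If the budget allows, duplicate plates get DMEM. Otherwise Neurobasal goes first. Simultaneous addition can stay.

Peroxide is likely to hit much harder after the switch, so I'll run a fresh titration in each medium and pick doses with similar cell loss. Compounds get closely spaced concentrations, with and without peroxide, and every plate gets 5 µM carnosic acid as well as 1 mM N-acetylcysteine.

Support for this choice is limited, so I'll pilot both references in both media, test the compound-by-medium interaction, and cross-check the counts with WST-1 and LDH. Hits will apply only to these cells, this medium and peroxide.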